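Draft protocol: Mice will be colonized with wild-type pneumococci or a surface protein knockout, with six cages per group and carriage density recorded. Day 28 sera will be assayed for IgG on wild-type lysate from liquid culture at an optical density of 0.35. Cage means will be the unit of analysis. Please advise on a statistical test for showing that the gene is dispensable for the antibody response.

Comments: Cage effects are already handled by analysing cage means. The weak point is claiming sameness with a detector made from a different growth form than the stimulus. Growth forms can differ in composition, and responses to components missing from the detector look alike however much they differ.

The stimulus here is nasal biofilm, and the detector is planktonic lysate. An equivalence test could thus declare the gene dispensable when it matters.

Antibodies from carriage recognize biofilm lysate more strongly, probably because more of their targets are present, and broth lysate can conceal a mutant's deficit. Whether this knockout has one must be measured:

1. Verify with 0.1% crystal violet that the wild type forms good biofilms, and include a strong former otherwise.
2. Lyse washed 24-hour dish biofilms and mid-log cells by one procedure.
3. Coat each at 2 µg/mL, using wild-type material for both groups.
4. Assay all sera, including naive controls, on both at an unsaturated dilution.
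5. Set an equivalence margin in advance, and require the confidence interval to lie within it on both coatings.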